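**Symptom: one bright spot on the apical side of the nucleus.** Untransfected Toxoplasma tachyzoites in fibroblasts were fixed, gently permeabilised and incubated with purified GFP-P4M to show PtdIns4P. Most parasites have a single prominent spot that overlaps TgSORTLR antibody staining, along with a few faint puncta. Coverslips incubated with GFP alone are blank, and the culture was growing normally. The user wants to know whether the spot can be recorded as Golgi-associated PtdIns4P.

A lipid probe's image can include structures that the probe itself made. In living Toxoplasma, strongly expressed P4M often gathers small vesicles of dense granule cargo into an apical cluster resembling the Golgi, probably by sequestering PtdIns4P. That requires the probe to be present while granules are forming.

These parasites first met P4M after fixation, when trafficking had already stopped, so it cannot have induced a cluster. Read the staining as usual. Given the TgSORTLR overlap and blank GFP control, record the spot as Golgi/trans-Golgi PtdIns4P. There is no need to change probes.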